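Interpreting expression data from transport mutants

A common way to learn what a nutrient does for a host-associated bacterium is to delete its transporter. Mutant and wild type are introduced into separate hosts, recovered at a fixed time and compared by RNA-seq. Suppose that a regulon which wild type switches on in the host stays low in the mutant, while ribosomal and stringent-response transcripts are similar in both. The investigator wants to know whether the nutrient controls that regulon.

First establish whether the mutant can still induce anything. A quiescent cell misses whatever wild type switches on, which resembles specific repression. Normal ribosomal and stringent-response transcripts cannot exclude this, because RNA-seq measures relative abundance rather than synthesis.

Give both strains a fluorescent reporter driven by an unrelated inducer, such as anhydrotetracycline, and verify it in culture. Induce one group of colonized hosts soon after entry and another at the RNA-seq time point, each with vehicle controls. The early pulse establishes that the inducer reaches the mutant and that its reporter works there.

Count all bacteria with an independent label. For each biological replicate, divide cells above the vehicle threshold by total cells, and compare with time-matched wild type. Measure viable counts too, since dead cells stay dark.

An early response that disappears in viable cells indicates quiescence. A preserved response justifies studying specific regulation or local conditions. If wild type fails to respond, the test is uninformative. Evidence for this effect comes from one species in cultured macrophages, so elsewhere treat it as a possibility to test.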